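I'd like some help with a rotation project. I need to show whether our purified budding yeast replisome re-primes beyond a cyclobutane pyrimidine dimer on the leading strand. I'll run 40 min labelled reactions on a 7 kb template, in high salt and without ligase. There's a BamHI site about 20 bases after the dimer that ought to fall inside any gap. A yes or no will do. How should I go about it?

Use BamHI, but identify the survivors by their strands. Some lagging-strand daughters also resist that cut, so an intact band won't prove re-priming. Trim off the other fork's arm near the origin, gel-purify full-length DNA and digest it, finishing with DpnI. Run a native gel, then a denaturing second dimension. Okazaki fragments come from lagging-strand daughters, while re-primed daughters give a stalled strand and a restart strand. If that pair appears, and vanishes both with undamaged template and separately without Mcm10, answer yes and skip any further enzymes.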